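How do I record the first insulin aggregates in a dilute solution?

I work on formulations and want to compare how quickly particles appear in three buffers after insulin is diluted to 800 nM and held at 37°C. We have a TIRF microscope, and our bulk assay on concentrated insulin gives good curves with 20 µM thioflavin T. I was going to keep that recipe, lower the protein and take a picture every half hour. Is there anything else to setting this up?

Lower the dye along with the protein. Your recipe would leave 25 dye molecules per insulin molecule throughout assembly, and thioflavin T can affect the process it reports. With dilute full-length p53, it can inhibit aggregation at 10 µM, while 1 µM is enough to see individual particles and leaves aggregation essentially unchanged. If insulin responds similarly, you could credit a buffer with protection that came from the dye.

Those numbers come from a single protein that forms mostly amorphous aggregates, so treat 1 µM as a first guess. Make it from a stock that you have filtered and then quantified by absorbance.

The essential control is a dye series during growth. In each buffer, use the lowest insulin concentration that aggregates measurably, with 0, 0.5, 1, 5 and 10 µM dye. Afterwards, make the dye concentration identical across samples, so that stronger staining cannot compensate for weaker aggregation. Look at how many particles there are, how large they are and how bright. You want the minimum concentration that supports live imaging and resembles the zero-dye sample on all three measures.

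When the signal is poor, work on the images first. Average roughly 50 exposures of 50 ms, apply a bandpass filter to find particles, and add up (I − B)/B across each one, with I the pixel value and B the background.

Avoid pipetting aggregates, because they stick. Incubate drops of about 30 µL directly on the glass of a sealed, humidified chamber, without wall contact, and save your stage positions. Choose the run length after a trial lasting up to 72 hours.

Finally, brightness alone does not give mass. Assay the insulin left in solution and use aggregated = initial − soluble. Anything visible below the solubility limit could be a soluble oligomer and should be analyzed apart from mature aggregates.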